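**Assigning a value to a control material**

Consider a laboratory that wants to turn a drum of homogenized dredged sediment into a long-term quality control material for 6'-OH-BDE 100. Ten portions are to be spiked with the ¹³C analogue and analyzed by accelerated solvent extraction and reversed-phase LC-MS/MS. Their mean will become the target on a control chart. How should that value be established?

The value depends on which signal is counted. In such sediment analyses, the native congener and its label each appear as a parent peak preceded closely by an unidentified isomer. Treating the earlier peak as interference excludes signal associated with both. Support for this behavior is limited to one laboratory's accumulated observations, but including both peaks is the working default.

For each portion, the analyst locates the pair on the labeled chromatogram, which follows any retention shift caused by the matrix. The ratio is then

R = (sum of both native areas)/(sum of both labeled areas).

Calibration solutions receive the same treatment. Adding the areas assumes that the two compounds respond similarly in the detector.

Close agreement among ten portions establishes only precision. Relative recovery from sediment extracted this way is about half even with summing, so it must be measured by spiking additional portions before extraction and dividing the increase found by the amount added.

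Assign the mean of the ten summed-area results as the chart target, and state the integration rule and measured recovery on the material's data sheet.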